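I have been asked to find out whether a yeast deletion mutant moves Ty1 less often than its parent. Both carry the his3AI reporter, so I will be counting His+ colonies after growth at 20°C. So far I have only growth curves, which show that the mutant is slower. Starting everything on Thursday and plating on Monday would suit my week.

A Monday plating could understate the rates and distort their ratio. His+ frequency is not a running total. It falls as stationary cells regrow, and early stationary cultures can give apparent rates roughly sixfold below mid-exponential ones, depending on background.

I will inoculate independent cultures from 30°C starters at 5,000 cells/mL and harvest each near 10⁷ cells/mL, provided my curves show that this is still exponential. That gives both strains about eleven doublings, with the mutant finishing later. I will plate immediately on histidine-free and rich media, then divide dilution-corrected His+ counts by viable counts.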